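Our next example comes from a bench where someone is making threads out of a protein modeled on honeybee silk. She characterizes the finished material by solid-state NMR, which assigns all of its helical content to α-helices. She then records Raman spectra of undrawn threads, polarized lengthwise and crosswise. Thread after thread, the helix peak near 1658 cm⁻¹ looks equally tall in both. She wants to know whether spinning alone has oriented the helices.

Begin by asking which kinds of helix contribute to that peak, because the answer determines whether you can read it directly. Some silks contain α-helices alongside 3₁-helices. Lying along the fiber, these have nearly equal and opposite amide I polarizations, and together they can imitate disorder. For such a material, you would withhold judgment until you had examined other helical bands, particularly 1266 and 1416 cm⁻¹.

Now recall her NMR result. Her helices are all α, which leaves no second type to cancel their signal. She can use amide I in the standard way.

She fits the two spectra with common peak positions, widths and shapes, keeping their relative intensities and separating the helix peak from its neighbors. Then she divides the parallel height minus the perpendicular height by their sum. Perfectly axial α-helices would give about +0.7. If her fit confirms a value near zero, with little scatter between threads, she reports that spinning produced no detectable axial alignment. That is consistent with random orientation, with the usual reservation that two polarizations cannot reveal every tilted arrangement.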